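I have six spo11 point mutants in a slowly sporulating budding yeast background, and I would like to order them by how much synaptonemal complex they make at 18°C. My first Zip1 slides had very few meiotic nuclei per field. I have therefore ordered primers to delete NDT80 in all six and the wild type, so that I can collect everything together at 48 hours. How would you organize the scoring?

Leave NDT80 in place. Held that long, some mutants that normally manage only occasional stretches of complex will show it in nearly every nucleus, while others stay poor. Identical treatment can thus reshuffle your six alleles, and the wild type will give no warning.

Match stages by co-staining for Red1, which marks prophase. Use a pilot time course at 18°C to find each strain's peak of Red1 and synapsis, then collect there. Score 100 or more Red1-positive nuclei, reporting the proportion with at least two Zip1 lines. When fields are sparse, scan more slides.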